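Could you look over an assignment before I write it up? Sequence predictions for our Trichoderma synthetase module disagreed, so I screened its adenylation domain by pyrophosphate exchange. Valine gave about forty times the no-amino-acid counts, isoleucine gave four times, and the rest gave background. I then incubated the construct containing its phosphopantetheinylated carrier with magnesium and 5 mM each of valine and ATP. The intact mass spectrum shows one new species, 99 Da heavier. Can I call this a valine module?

Yes, the ordinary reading of both experiments holds.

Exchange can mislead when a domain gives no signal. Labelling ATP requires adenylation to reverse, so a functional domain that effectively runs only forwards looks dead, and it should be rescreened by hydroxylamine trapping. Your strong valine signal shows that the reverse reaction works, so you do not need that assay.

Excess substrate can also complicate a mass spectrum, because some modules attach several residues. However, one valine should add 117.15 − 18.01 = 99.14 Da, which matches your only new species. There is no reason to repeat the loading with less substrate.

To finish, subtract background from each exchange count and report relative activity as 100 × net signal / net valine signal. Describe isoleucine as a weaker hit, bearing in mind that endpoints give only a ranking. The gap is wide enough that you can choose without initial rates. Show the spectra before and after loading, and check that the peptide product contains valine, possibly at more than one position.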